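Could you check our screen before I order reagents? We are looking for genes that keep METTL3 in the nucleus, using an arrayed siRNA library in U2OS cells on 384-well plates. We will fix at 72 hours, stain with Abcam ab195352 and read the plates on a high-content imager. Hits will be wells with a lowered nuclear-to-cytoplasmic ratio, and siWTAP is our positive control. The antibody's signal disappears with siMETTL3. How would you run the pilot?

Order Proteintech 15073-1-AP instead. Although ab195352 is specific and blots both pools, it barely stains cytoplasmic METTL3. Real hits, including siWTAP, could therefore score as unchanged or merely dimmer, and no analysis setting would rescue them.

In the pilot, titrate the replacement against siMETTL3 wells in both compartments. Require siWTAP to raise cytoplasmic staining, then confirm that rise by blotting clean fractions and, ideally, staining tagged METTL3 through its tag. This advice rests on one laboratory's evidence, so finish those checks with your lot and cells before committing the library.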